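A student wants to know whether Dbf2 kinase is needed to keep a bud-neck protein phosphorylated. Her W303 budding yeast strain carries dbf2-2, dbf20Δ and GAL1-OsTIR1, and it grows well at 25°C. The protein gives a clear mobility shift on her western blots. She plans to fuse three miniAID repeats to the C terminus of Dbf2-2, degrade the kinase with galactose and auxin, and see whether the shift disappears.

**What should she expect from tagging this strain directly?**

She should expect no correct transformants. Dbf2-2 is already weakened and has no Dbf20 to back it up, so the tag pushes an essential activity too low even without auxin or galactose. One repeat is lethal too. Any survivors may be mistargeted or carry suppressors.

**How should she build it?**

She should first cross in CDC14-TAB6-1 and confirm it by sequencing. This dominant allele loosens the nucleolar anchoring of Cdc14, partly bypassing the need for Dbf2. She can then integrate 3×miniAID-kanMX, select on YPD with G418 at 25°C, and check that the dbf2-2 mutations remain. Spotted at 30°C, clones should grow on YPD and on 2% raffinose with 1% galactose, but fail when the galactose medium also contains 0.1–0.25 mM auxin.

**What makes the blots interpretable?**

Deregulated Cdc14 can itself change phosphorylation, so every control needs the bypass, with matched temperature, sugar, auxin and cell-cycle stage. A western time course of Dbf2-2 should set the harvest, because failure to grow does not prove complete depletion.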